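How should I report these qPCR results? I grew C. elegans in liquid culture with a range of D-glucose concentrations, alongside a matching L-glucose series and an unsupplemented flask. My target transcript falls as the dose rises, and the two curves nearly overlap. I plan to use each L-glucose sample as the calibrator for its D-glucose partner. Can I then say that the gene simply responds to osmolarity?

Calibrating against L-glucose is common, but it cancels everything the sugars share, including real glucose effects. L-glucose escapes metabolism yet keeps glucose's reactivity, so overlapping curves leave the cause open.

Rerun both series alongside equimolar sorbitol at every dose, calibrating to the unsupplemented flask. Compare each glucose's ΔCt directly with sorbitol's, using confidence intervals. If all three curves fall together, osmolarity is likely. If both glucoses lower expression beyond sorbitol, that favors glucose acting independently of metabolism. L-glucose affects only some readouts, so check each transcript.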